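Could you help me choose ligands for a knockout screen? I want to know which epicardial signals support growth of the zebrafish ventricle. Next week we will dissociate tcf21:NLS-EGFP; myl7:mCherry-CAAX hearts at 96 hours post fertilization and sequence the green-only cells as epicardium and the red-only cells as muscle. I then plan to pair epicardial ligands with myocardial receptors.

Change the collection first, or your list may favor outflow tract ligands. Some ventricular epicardial cells carry weak mCherry signal, so a green-only tube loses part of the tissue you care about. Evidence for this is limited, so examine intact, stage-matched hearts in single confocal sections, at settings that reveal dim red. If the double-positive cells lie in the epicardium, collect them with the other live EGFP-positive singlets. Confirm that sarcomeric transcripts are depleted relative to your red-only cells, since true doublets remain possible. Then pair ligands with receptors.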